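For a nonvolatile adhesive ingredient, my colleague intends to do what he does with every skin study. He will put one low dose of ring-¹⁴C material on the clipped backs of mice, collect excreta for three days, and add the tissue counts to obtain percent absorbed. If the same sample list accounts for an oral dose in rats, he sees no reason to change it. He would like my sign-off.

My review asks for expired air to be added. Mice can exhale a few percent of a dose as CO₂ when rats exhale almost none. That is established for another nonvolatile, ring-labelled compound, so exhalation of his ingredient should count as unknown. Any absorbed label lost in breath would make the skin look like a better barrier than it is.

Oral mouse data would not give him a safe ceiling either. At a low skin dose, CO₂ traps can hold about a quarter of the label counted as absorbed, although that size rests on sparse, variable measurements.

He should cover each site with steel mesh and house each mouse in a glass metabolism chamber. The outgoing air should pass through two isopropanol traps and then two 1 N NaOH traps on wet ice, collected at 4, 8, 12, 24, 48 and 72 hours and counted in triplicate. Dose-site skin, unabsorbed dose and total recovery each get their own line.

I will sign once the protocol defines absorption as excreta plus tissues plus expired label.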